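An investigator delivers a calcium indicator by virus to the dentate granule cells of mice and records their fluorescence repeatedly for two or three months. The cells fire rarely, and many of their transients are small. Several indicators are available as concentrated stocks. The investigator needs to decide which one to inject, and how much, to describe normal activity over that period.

Choose GCaMP6f at the lowest usable dose, established in a full-length pilot with the implant and weekly EEG. The reasoning starts from the source of the signal. Fluorescence requires indicator inside granule cells, and those cells gate hippocampal excitation. Strongly expressed GCaMP6s or jGCaMP8s can make them more excitable, possibly by buffering calcium. Generalized seizures can follow, typically six to eight weeks after injection. Maximizing sensitivity can therefore alter the activity being measured, so seizure risk must rank first. GCaMP6f rarely has this effect, though limited evidence cannot prove it harmless.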